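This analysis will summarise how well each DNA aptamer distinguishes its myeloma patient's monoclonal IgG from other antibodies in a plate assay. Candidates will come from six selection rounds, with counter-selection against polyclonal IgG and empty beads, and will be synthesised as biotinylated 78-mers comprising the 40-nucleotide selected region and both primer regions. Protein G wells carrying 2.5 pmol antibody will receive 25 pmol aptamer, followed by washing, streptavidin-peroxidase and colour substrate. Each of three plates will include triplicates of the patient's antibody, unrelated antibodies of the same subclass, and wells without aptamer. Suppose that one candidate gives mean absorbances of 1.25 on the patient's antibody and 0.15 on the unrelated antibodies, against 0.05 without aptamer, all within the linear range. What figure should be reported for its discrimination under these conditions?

I first need to separate the signal that depends on aptamer from the signal the plate gives anyway. Wells without aptamer read 0.05, so the patient's antibody contributes a net 1.20 and the unrelated antibodies a net 0.10. Dividing the raw readings would give 8.3, which understates the difference because both include that background.

Could the primer regions be binding antibody? They make up 38 of the 78 nucleotides, so they could contribute, but they were present during selection and belong to the reagent being assessed. Any general binding to IgG or protein G should also appear in the subclass-matched wells, where the entire net signal is only 0.10. That cannot explain 1.20. If the primers help form the specific binding fold, this matters for later truncation but leaves the 78-mer's performance unchanged.

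I also notice that the denominator is small. An error of 0.02 in it would move the ratio between 10 and 15, which limits precision without threatening the conclusion.

I would report about 12-fold discrimination, calculated as (1.25 − 0.05)/(0.15 − 0.05), with the spread across the three plates. I would label it a background-corrected signal ratio for the full-length aptamer under these conditions, since it does not measure a ratio of affinities.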